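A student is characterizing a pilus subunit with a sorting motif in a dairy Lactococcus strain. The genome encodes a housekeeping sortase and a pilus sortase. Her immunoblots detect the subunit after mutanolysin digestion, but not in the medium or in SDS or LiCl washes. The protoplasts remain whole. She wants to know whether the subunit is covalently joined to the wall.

**1. What can she conclude from these observations?**

She can conclude that the subunit is tightly associated with the wall. Each wash breaks only certain non-covalent interactions, and dismantling peptidoglycan liberates bound or trapped proteins along with linked ones. A subunit can therefore behave exactly this way in cells with no sortase. Whole protoplasts argue against lysis but reveal nothing about the bond.

**2. Which experiment should come next?**

She should fractionate the parent alongside a mutant lacking both sortases, since deleting only the housekeeping enzyme leaves the other active. A sorting-motif mutant would also serve. She should load equal cell equivalents, check her antibody on a subunit deletion, and confirm that the washes extract a known non-covalently bound protein.

**3. How should she interpret the outcome?**

Redistribution into the mutant's medium or washes supports sortase-dependent anchoring, even with substantial signal left in the digest. An unchanged pattern leaves the question open. She could then test retention on purified walls after boiling in SDS, or demonstrate the bond directly by identifying the peptidoglycan-linked peptide by mass spectrometry.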